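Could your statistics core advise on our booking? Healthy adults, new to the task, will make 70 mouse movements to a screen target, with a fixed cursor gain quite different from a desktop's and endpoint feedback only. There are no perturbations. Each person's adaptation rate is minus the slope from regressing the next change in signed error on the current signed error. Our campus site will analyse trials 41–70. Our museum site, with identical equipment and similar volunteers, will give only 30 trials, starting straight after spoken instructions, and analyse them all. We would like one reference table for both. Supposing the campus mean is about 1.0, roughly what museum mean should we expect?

Let's follow one volunteer from the first movement. They bring their desktop expectations, miss by a long way, and see where the cursor landed. Over the next several trials they remove that error, and by trial 41 they are scattering around the target. The campus discards the approach, while the museum keeps it.

What does our regression make of each stretch? The rate is essentially one minus the correlation between successive errors, so 1.0 means that late errors are uncorrelated. It needn't mean complete correction. Execution noise enters the current error and reappears with the opposite sign in the change, which pushes the estimate towards one. Someone correcting around 40% of each error can score 1.0 when those corrections just offset the drift in their aim.

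Early on, the large miss dominates that noise, and we see something nearer the real correction fraction. Taking 40% as a plausible assumption, each early error is about 0.6 of the previous one. If the first miss is five to ten times the steady scatter, this decay contributes roughly 35 to 135 units of squared variation, against about 30 from noise. The combined correlation is then around 0.3 to 0.5, giving a rate of 0.5 to 0.7.

Could anything else offset that? Short series bias the estimate upwards by a few hundredths, but both sites analyse 30 trials. Museum distractions might add scatter, though hardly enough to swamp the opening errors. Matching equipment and volunteers doesn't help, since the same person would score differently in the two windows.

We should expect a museum mean of about 0.6, plausibly 0.4 to 0.8. We can be confident it will be lower, but less sure by how much, since that depends on the initial miss and true correction fraction. We should give each site its own reference table, labelled by trial window.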